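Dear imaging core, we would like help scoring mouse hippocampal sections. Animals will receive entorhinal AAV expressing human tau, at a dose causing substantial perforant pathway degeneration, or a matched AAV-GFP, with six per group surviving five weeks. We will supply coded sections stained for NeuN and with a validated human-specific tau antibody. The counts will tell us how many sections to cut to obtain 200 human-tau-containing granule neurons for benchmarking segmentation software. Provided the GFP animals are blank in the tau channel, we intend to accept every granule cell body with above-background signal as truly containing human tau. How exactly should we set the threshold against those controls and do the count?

My first concern is what a positive cell has to mean. Tau might reach granule cells by transfer from perforant terminals, uptake of debris or stray vector expression. Those routes would matter for a claim about propagation, but each leaves real human tau in the cell, which is all this benchmark requires.

Could degeneration create false signal that the GFP animals lack? Injury can alter endogenous mouse tau, but a validated human-specific antibody should not detect that. Autofluorescent debris and reactive glia should lie mainly in the molecular layer, where the axons terminate, and requiring a NeuN-positive soma in the granule layer excludes most of them. Overlying tau-positive processes are handled by ordinary confocal sectioning. I see no strong reason to reject the acceptance rule.

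For the threshold, I would image all coded sections as confocal stacks with identical, nonsaturating settings. I would outline somata using NeuN alone and measure mean tau intensity within each, subtracting local background consistently. Someone holding the code would then set the cutoff at the 99.9th percentile of several thousand granule cells drawn equally from the six GFP mice, and lock it before scoring. Since that passes one negative cell in a thousand by definition, I would use the control maximum instead if positives prove very rare.

For the count, I would take every sixth section through the dentate from a random start, scoring each soma once when its signal exceeds the cutoff and lies inside the outline in consecutive optical planes. I would report positives per section for each animal, then divide 200 by the average yield and add about a quarter for variation and losses. At five cells per section, that means 50 sections.

I would go ahead as planned, and I am fairly confident that cells scored this way will contain human tau.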